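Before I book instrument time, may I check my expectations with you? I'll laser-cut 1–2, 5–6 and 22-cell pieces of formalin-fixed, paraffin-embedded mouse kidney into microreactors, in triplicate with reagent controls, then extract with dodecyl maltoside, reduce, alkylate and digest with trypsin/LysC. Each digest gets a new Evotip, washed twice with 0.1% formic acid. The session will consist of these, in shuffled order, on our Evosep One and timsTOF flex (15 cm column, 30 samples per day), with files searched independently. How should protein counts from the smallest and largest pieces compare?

The 22-cell pieces should give clearly more proteins, probably several times as many. As a rough estimate, I'd expect a few hundred from 1–2 cells and one to three thousand from 22 cells, with the 5–6-cell pieces in between. The absolute numbers will depend on section thickness, acquisition mode and search settings.

At roughly 100–300 pg of protein per cell, you're comparing a few hundred picograms with a few nanograms, before losses to crosslinks and surfaces. Both loads are far below what would saturate a timsTOF flex on that gradient, so extra material lifts more peptides above the detection limit. Counts probably won't rise by the full fifteenfold or so of the input, because the additional proteins are progressively less abundant.

Could carryover inflate the smallest samples enough to flatten that trend? Each digest has a fresh tip, and there are no bulk samples in the session, so the worst case is a single cell following a 22-cell piece. Even a generous 1% carryover would add only about a fifth of a cell's worth. Independent searches also mean that small samples can't borrow identifications from large ones, and your reagent controls will show the background.

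I'd book the time. Expect the smallest triplicates to vary most in relative terms and to contain mainly an abundant subset of the larger lists, such as histones, actin and mitochondrial and metabolic enzymes.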